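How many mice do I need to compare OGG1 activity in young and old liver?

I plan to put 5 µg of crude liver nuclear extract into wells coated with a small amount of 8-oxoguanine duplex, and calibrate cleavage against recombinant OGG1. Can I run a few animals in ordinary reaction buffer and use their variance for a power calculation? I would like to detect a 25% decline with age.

First make sure those readings would reflect OGG1 activity. On DNA-coated plates, HepG2 nuclear extract blocks its own uracil glycosylase reaction unless competitor DNA is present. Cleavage is low and inconsistent, and falls at higher loads, while purified enzyme behaves perfectly. My bet is that DNA-binding proteins are sitting over the lesion. I would not assume that liver OGG1 suffers likewise, but if it does, you would be sizing your study on an artefact.

Take one pooled extract per age and run 0.25, 0.5, 1, 2.5 and 5 µg on a single plate, with and without 1 µg/ml herring sperm DNA. That dose suits uracil assays in wells coated with 100 µl of 0.5 nM oligonucleotide. Include recombinant OGG1 and undamaged duplex under both conditions.

If the added DNA boosts lesion-specific cleavage without moving the standard curve, use it everywhere. If it changes nothing and activity scales with protein, your ordinary buffer will do. Then run your pilot animals at a proportional load in the chosen buffer, and calculate group size from that variance.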